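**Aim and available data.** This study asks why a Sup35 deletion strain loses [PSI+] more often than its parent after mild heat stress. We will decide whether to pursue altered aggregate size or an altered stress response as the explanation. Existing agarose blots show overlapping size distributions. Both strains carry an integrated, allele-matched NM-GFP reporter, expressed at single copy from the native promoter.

**Planned analysis.** The primary comparison will use reporter-free parent and mutant, run on semi-denaturing agarose at matched protein levels. The existing blots cannot exclude the size explanation, because an NM fragment can abolish a size difference despite modest expression and a matching allele. Since this is established for a single deletion, the reporter-free pair will determine whether it applies here. Prion loss will be rescored in that pair. Any tagging will use full-length Sup35, accepted only if a side-by-side run preserves the direction and approximate extent of any untagged difference.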